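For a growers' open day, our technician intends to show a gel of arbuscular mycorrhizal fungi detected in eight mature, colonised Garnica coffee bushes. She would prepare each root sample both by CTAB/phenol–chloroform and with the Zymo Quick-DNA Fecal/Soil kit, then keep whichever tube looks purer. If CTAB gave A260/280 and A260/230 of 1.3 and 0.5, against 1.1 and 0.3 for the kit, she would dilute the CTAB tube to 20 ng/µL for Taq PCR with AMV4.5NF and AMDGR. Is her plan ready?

She should use the kit alone and let amplification decide which tubes to save. Choosing the purer-looking tube picks the wrong one in mature, colonised Garnica roots, where kit DNA gives the band at about 1.1 and 0.3 and CTAB DNA fails at matching nominal input. The reason for that failure is unsettled, but the kit restores the band.

Ahead of the event, she should run each eluate straight and at tenfold, fiftyfold and 250-fold dilution, both plain and spiked with known amplifiable target. Spike alone has to be positive and the no-template lane clear.

If the plain reactions all fail, the spiked ones tell her what to do. Suppression means cleaning or remaking the extract, with extra dilution tried first only if it persists at 250-fold. No suppression, even with straight eluate, means little or no target, so she should verify colonisation and re-extract.

Any plain reaction with a band around 300 bp earns that extract its place. She should have one band confirmed by sequencing and run the display gel from the successful dilutions.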